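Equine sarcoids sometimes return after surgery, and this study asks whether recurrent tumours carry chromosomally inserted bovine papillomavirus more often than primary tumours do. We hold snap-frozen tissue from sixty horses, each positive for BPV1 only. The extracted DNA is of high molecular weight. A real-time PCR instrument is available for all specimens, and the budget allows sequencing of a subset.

The customary analysis compares one short E2 target with E6, but it scores a genome opened anywhere outside that target as intact. We will therefore interrogate the whole region from E1 through L1, late genes included.

Five overlapping amplicons of 1–2 kb and an E6/E7 reference of comparable length will be run in separate probe reactions, with extended elongation and individual standard curves. Each tumour's score will be R = lowest amplicon count ÷ E6/E7 count. We will use the minimum because one break may affect just one product.

Scores above 0.9 will provisionally be classed as episomal, 0.1–0.9 as mixed and below 0.1 as integrated. These thresholds come from human cervical material and are unproven in sarcoids, so repeated measurements of intact controls, processed like the tumours, will set the final upper boundary.

We will compare the proportion of mixed or integrated tumours between groups. Negative results at high viral load will be flagged, since abundant episomes conceal integrants. Because deleted episomes also lower R, junction sequencing will check a subset of calls.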